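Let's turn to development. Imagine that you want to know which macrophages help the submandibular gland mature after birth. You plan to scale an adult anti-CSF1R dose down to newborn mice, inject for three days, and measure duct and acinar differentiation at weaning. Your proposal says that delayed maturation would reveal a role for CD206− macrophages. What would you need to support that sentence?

Whatever you see at weaning arises from all the cells the antibody affected, and both macrophage subsets carry its target. In the adult gland, a short course takes out a large part of the CD11c+CD206− population. And the CD206+ cells? Ask different labs and you will hear both "relatively spared" and "markedly depleted". Neither answer tells you what happens in a newborn, so plan as though you will lose both.

Then find out. Give three or four pups your actual regimen, and give isotype to as many littermates of the same sex. When dosing ends, run one gland through the cytometer with counting beads. Cut the other and stain for IBA1 and CD163, checking that CD163 picks out CD206+ cells at this age.

Why beads? Because if both populations shrink together, your pie chart can look perfectly normal. You need numbers of cells.

If the two methods agree that only CD206− numbers fell, you have selective removal. If both populations fell, even one less than the other, your sentence must name both. So make that count the first aim of your proposal, and request the remaining litters afterwards.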